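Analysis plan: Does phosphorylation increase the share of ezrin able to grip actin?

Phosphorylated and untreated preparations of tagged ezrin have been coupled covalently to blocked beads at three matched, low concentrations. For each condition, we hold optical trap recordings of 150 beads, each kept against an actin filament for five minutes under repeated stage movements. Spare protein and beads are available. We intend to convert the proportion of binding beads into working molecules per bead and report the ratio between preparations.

**Scoring.** A bead will count as active only after two separate loaded events. Beads can bind just once even with covalent coupling, probably because adsorbed protein is pulled off the blocker. If phosphorylation changes adsorption, counting every binder could make stickiness look like activation. Single-event beads will be tabulated, kept in the denominators and omitted from any lifetime analysis.

**Controls.** Because the frequency of such events is unknown, each ezrin preparation will also be incubated with ligand-free beads, processed identically alongside a fresh coupled batch. If these controls pass more than rarely, we will raise the cutoff for both preparations or repeat the experiment with better washing.

**Detection.** We will estimate each preparation's event rate k from repeating beads and calculate the missed share, exp(−kT)(1 + kT), for contact time T. Where kT is below about 6, we will record for longer. If rebinding is too slow to observe, this scoring cannot be used.

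**Comparison.** Each active fraction f will be converted to λ = −ln(1 − f). We will check that λ rises with concentration and report the ratio between preparations, with and without single-event beads. Reading that ratio as activation assumes equal coupling efficiency.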